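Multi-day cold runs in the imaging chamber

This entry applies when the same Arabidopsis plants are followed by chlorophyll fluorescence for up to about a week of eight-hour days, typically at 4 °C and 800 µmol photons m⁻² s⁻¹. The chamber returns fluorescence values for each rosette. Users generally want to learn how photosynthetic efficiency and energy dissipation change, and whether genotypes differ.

The most important setting is the measurement interval. Saturating pulses add under 1% to daily light, yet measuring more often than hourly can substantially inhibit chilled plants and mimic cold injury. Choose the interval with that risk in mind, however fast the kinetics are.

1. Increase the light gradually, acclimate for a day, and record one warm day. This separates the response to light from the response to cooling.
2. Take Fo and Fm before each dawn, when plants are already dark-adapted. Fv/Fm is (Fm − Fo)/Fm.
3. **Record F′ and Fm′ once every 60 minutes in the light** to limit inhibition. ΦPSII is (Fm′ − F′)/Fm′, and NPQ is Fm/Fm′ − 1. Using that morning's Fm leaves out quenching retained overnight.
4. To split NPQ, add **two minutes of darkness** after each reading, then pulse for Fm″. Most fast quenching relaxes in that time, and longer darkness may itself stress plants. Fast NPQ is Fm/Fm′ − Fm/Fm″. Slow NPQ is Fm/Fm″ − 1, and reflects zeaxanthin-related quenching and chloroplast movement as well as photoinhibition.
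5. Keep controls in identical cold and light, measured only before dawn. Compare Fv/Fm daily and ΦPSII once at the end, and extend the interval if the hourly plants do worse. The evidence for the limit is preliminary, and the true threshold, effect size and mechanism are unknown. Warm plants, short runs and other species may behave differently.
6. Shorten the interval only after a full-length pilot with those controls and your own pulse settings shows no penalty, because harm may accumulate over days. Use separate plants for rapid kinetics.
7. Put reference lines in every run, and estimate the variance due to run and to genotype for each trait. Run effects can swamp genetic differences, especially in ΦPSII, so distrust comparisons across runs wherever run dominates.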